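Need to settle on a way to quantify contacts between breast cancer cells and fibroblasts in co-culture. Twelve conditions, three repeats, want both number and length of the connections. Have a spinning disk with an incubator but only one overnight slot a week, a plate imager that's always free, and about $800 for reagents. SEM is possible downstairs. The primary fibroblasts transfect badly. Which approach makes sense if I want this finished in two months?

I'd use fixed co-cultures in 96-well plates on the plate imager. Number and length can both be measured at an endpoint, and each repeat fits on one plate without any transfection.

1. Spend the first two weeks on a pilot. Label the fibroblasts with CellTracker Green, about 5 µM for 30 minutes without serum, and wash before mixing. Label the cancer cells with CellTracker Deep Red at about 1 µM. Try 2,000 to 6,000 total cells per well at 1:1, aiming for 40 to 50% confluence so connections cross open space.
2. Fix at about 24 hours by gently adding an equal volume of warm 8% formaldehyde to the medium for 15 minutes. Thin connections break easily, so never empty the wells completely. Permeabilise with 0.1% Triton for five minutes, then stain with an orange phalloidin and Hoechst.
3. Run three independent repeats in weeks three to five, with four wells per condition scattered across the inner wells. Take about 16 preset fields per well at 40x, with short z-stacks because some bridges sit above the glass.
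4. Analyse a fixed random subset of fields blind in Fiji, counting only continuous processes joining the two cell types. Report connections per cancer cell and median length, with the three repeats as your n. Record cell density too, since treatments that change spacing will alter both measures.

That leaves three weeks for analysis and a rerun. Small packs of dyes and a few glass-bottom plates should roughly fit $800. If money is tight, drop the second tracker.

Use one early spinning disk slot to compare the same fields before and after fixation. If connections break, add 0.05 to 0.1% glutaraldehyde. If the plate imager misses them, image the fixed plates automatically during your overnight slots. Save another night for filming the control and strongest condition, to distinguish growing protrusions from tethers left by separating cells. I'd skip SEM, as it's slow and drying breaks fine bridges.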